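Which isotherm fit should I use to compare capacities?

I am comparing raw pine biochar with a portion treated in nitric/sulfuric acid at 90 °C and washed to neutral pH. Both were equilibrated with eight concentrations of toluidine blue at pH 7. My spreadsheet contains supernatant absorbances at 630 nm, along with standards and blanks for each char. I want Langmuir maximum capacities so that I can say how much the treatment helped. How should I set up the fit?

Best answer: The natural first move is to subtract the blanks, convert absorbance to concentration and run a nonlinear fit. That assumes the unadsorbed dye still has its normal spectrum, which is doubtful after your acid treatment.

Such char can keep shedding soluble fragments after washing. They seem to associate with dye and push its band about 35 nm to the red. Your blank contains no dye, so it misses this change. For an idealized band 80–100 nm wide at half height, that displacement would cost about a third of the reading with nothing adsorbed. Both isotherm axes would be wrong, with residual concentration too low and uptake too high.

Do the following before fitting either char.

1. Prepare a leachate by shaking char in pH 7 buffer without dye, matching your dose and equilibration time. Centrifuge it and look for brown color.
2. Collect whole spectra of the leachate, test supernatants and dye-only controls. Subtract the leachate, then check that band position and shape match controls of similar concentration within replicate scatter. This is the decisive comparison.
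3. Add known amounts of dye to solid-free leachate and compare the blank-corrected spectra with buffer standards. A difference exposes interference without the char present. This extra check follows from the suspected mechanism and is not an established test.
4. Where shape and response hold, calculate percent adsorption as 100 × (C0 − Cf)/C0 and uptake as q = (C0 − Cf)V/m. Here C0 and Cf are control and residual concentrations, V is volume and m is char mass. Then fit q = qmax × K × Cf/(1 + K × Cf), where K is the affinity constant.
5. Where the band moves, report the leaching and shift, and give no percentage, capacity or ranking. Switching to the new peak fails because bound and free dye may absorb differently. You would need independently validated measurements, such as chromatography with spike recovery.

Milder oxidation may avoid the trouble, but the evidence is slim, so scan any new batch too.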